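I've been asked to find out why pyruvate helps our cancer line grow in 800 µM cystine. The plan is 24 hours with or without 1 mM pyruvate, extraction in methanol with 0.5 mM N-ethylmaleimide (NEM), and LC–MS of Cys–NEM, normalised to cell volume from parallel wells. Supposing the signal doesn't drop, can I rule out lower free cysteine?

Unequal growth is the obvious objection, but normalising to volume handles it. What bothers me is naming a reading after just one of the things that could feed it. Anything else that registers will inflate my estimate, and no blank will reveal it. Cells weighed as they enter mitosis seem to speed up their biosynthesis, yet the excess probably comes from solutes taken up during swelling.

What else registers here? Pyruvate holds cysteine in a reversible adduct, 2MTDC. As NEM consumes free cysteine, the adduct supplies more. I'd overestimate the treated cells most, and might discard the right explanation.

Even this mild NEM extraction counts free and bound together, so a flat result rules out nothing about the free pool. I'll scrape extra wells into 500 µL of plain 80% methanol and measure 1DC and 3GC, which cysteine forms irreversibly with triose phosphates while the cells are alive. I'll measure those precursors too, since pyruvate could shift them. With precursors steady, lower conjugates and higher 2MTDC alongside undiminished Cys–NEM would let me report sequestration.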